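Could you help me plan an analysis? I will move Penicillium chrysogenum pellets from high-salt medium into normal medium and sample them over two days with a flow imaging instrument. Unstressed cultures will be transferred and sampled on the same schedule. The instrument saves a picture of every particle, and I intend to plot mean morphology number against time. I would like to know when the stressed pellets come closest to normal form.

A flow imager draws a boundary around each particle, and all its shape measurements come from that boundary. Elongation sets aspect ratio, while projections and hollows reduce solidity, the filled fraction of the convex outline. Morphology number (MN) merges these, so a pellet that becomes both rounder and more ragged can keep its score.

That cancellation occurs in a doxycycline-controlled Aspergillus niger mutant in shake flasks, where MN holds level across doses despite partial recovery. Whether it happens in Penicillium after salt stress is unknown, but your pictures will let you check.

1. Above all, draw separate time courses for diameter, area, aspect ratio and solidity next to MN. Compare each sample with the unstressed culture of the same age, because the controls will change too.
2. Calculate the proportion of imaged fungal area that belongs to pellets. Make sure your largest pellets can pass through the flow cell.
3. Look for periods when aspect ratio and solidity both decline. If there are any, code the files and examine roughly 20 accurately traced pellets per time point from each treatment.
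4. Remove their fringes digitally and recalculate solidity. Choose one setting that preserves the cores and apply it throughout.
5. Read the decline as outgrowth only if the edges have become more like the controls' and trimming eliminates it. In that case, omit solidity when ordering the samples. If the edges look worse or the decline remains, record a defect. This is a practical aid whose accuracy has yet to be demonstrated.

If the separate curves agree with MN, you can use it as your summary figure. To pick the recovery time, start with the earliest sample among those nearest their controls in diameter, aspect ratio and pelleted proportion, and open its pictures before letting low solidity disqualify it.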